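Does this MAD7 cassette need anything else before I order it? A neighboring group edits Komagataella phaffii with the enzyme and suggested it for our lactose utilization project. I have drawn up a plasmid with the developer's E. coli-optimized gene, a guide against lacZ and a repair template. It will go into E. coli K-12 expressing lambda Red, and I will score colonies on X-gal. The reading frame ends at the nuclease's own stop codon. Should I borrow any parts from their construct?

Best answer: Copying their yeast fusion would add a part that has no job in your cells. In K. phaffii, MAD7 usually edits poorly with human codons and an SV40 nuclear localization signal, so people pair the Set7 signal with a validated coding sequence. You are editing E. coli, which has no nucleus, and the enzyme can reach the chromosome directly. Order the cassette as drawn, with a bacterial promoter. Include a nontargeting control, try a couple of guides, and confirm white colonies by PCR and sequencing.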